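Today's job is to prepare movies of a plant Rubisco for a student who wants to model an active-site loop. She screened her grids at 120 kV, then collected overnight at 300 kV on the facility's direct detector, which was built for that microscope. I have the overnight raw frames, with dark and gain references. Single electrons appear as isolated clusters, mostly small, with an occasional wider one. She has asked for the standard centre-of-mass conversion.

Before starting, I should decide whether one centre of mass per electron is good enough. It falls short when a detector made for 300 kV records slower electrons, especially at 120 kV. Many clusters then reach five or more pixels, and weak charge, probably left by backscattering, shifts their centres away from the point of entry. For such data I would give each of a large cluster's N pixels 1/N of a count and keep centres of mass for the small ones.

Here, 120 kV was used only to choose grids. Every frame going into the map was recorded at 300 kV, where large clusters are a small minority and treating them separately offers little. The occasional wide one is expected. Her request is right, and I will proceed as follows.

1. I will subtract the dark reference, apply the gain correction and mask defective pixels.
2. I will threshold above the readout noise and join connected pixels into events, checking that neighbouring electrons rarely merge.
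3. For each event, I will calculate x = Σ(I × x_pixel)/ΣI, where I is the pixel intensity, and do the same for y.
4. I will add one count at that sub-pixel position, whatever the event's size. Spreading all the events over their footprints would blur electrons that are already well located.
5. I will sum the counted frames into dose fractions short enough to follow beam-induced movement, and check that the totals are consistent with the logged exposure.
6. I will run motion correction and contrast transfer function estimation, then pass the data to her for picking and refinement.

She can judge the map in the normal way, from the half-map Fourier shell correlation and the local density around her loop.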